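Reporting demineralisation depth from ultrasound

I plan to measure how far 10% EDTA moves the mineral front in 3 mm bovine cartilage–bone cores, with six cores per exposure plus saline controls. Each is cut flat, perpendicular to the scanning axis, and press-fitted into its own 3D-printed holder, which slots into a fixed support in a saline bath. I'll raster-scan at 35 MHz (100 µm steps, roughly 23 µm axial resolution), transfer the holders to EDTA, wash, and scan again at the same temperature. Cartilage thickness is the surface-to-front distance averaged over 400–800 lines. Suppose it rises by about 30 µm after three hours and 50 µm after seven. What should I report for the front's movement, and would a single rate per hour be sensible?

Because thickness is the difference between two echoes on the same line, reseating a core slightly higher or lower cancels out. Tilt contributes little: for cartilage roughly 1 mm thick, 2° adds under 1 µm, and producing 30 µm would take about 14°. That is implausible with individual holders in a fixed support. Small lateral shifts should likewise have little effect on an average over the same central region.

The 23 µm axial resolution is also no obstacle. It describes the separation of neighbouring echoes, whereas the shift of one distinct echo can be located more finely, particularly over hundreds of lines.

Changes in the cartilage itself could contribute, but thickness or sound speed would need to change by roughly 3–5% to explain the result. Matched temperature and saline controls cover thermal and ordinary soaking effects. Residual EDTA is not covered by those controls, but it would tend to raise sound speed and modestly understate the movement.

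The report should give front retreat of about 30 µm at three hours and 50 µm at seven, after subtracting any saline-control change, with uncertainty across cores and the assumed sound speed. A single hourly rate would be a poor summary: the averages are 10 and about 7 µm/h, with only 5 µm/h implied between the two times. The values fit roughly 18 µm times the square root of time in hours, but a steady advance plus an initial offset also fits, so two exposures cannot establish the rate law. Each displacement is best quoted with its exposure time, without extrapolation.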